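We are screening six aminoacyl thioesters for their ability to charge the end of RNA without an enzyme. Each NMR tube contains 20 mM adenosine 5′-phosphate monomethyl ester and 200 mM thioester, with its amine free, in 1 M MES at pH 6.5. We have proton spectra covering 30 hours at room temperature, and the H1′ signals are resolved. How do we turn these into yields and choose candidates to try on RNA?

Keep your acceptor and calculate the yields directly from the spectra you have.

A phosphorylated model misleads when it carries extra negative charge, as 5′-mono-, di- and triphosphates do. These react much less than RNA's end, probably because the charge raises the diol's pKa, and they should be replaced with the plain nucleoside. Your methyl ester, however, is a singly charged phosphodiester, like the linkage on RNA's last residue. Diesters react comparably to nucleosides, so no replacement or correction is needed.

The calculation follows from how the signals arise.

1. Assign the H1′ signals. Every acceptor molecule has one such proton, whose resonance shifts when the neighbouring diol is acylated.
2. Integrate the unreacted acceptor (U), the 2′-ester (A), the 3′-ester (B) and the bis-ester (D). In fully relaxed spectra, each area is proportional to the number of molecules.
3. Divide charged molecules by all molecules. The proportionality constant cancels, leaving yield = (A + B + D)/(U + A + B + D). The bis-ester counts once because it still has only one H1′. Add any other acceptor species to the denominator.
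4. Compare the six donors at matching times, since the esters hydrolyse as well as form. Treat close yields as ties, because their order may change on RNA.
5. Confirm the site with 2′-deoxy and 2′,3′-dideoxy nucleosides. They lack the diol and should barely react.
6. Take the hits to a labelled oligonucleotide annealed to its complement, which suppresses acylation at internal hydroxyls. Use a cold denaturing gel near pH 5 to preserve the esters. A control duplex whose labelled strand ends in a 3′-phosphate should give almost nothing.

Results with small models are mixed between laboratories, so use that last step to check that your hits carry over.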